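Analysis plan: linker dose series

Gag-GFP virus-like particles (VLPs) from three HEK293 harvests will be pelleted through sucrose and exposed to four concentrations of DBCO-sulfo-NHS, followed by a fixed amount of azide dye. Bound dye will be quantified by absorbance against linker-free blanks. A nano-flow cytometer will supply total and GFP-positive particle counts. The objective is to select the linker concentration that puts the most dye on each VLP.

Bulk absorbance sums dye on VLPs and co-purified extracellular vesicles, and the vesicle minority can hold nearly all of it despite budding from the same cells. We will therefore rank doses by (M − fE)/(1 − f), with propagated errors. Here M is blank-corrected dyes per particle, f is the GFP-negative fraction, and E is dyes per mock-transfection vesicle at matched dose, vesicle concentration and culture history. Because this assumes representative mock vesicles, two-colour imaging will check the assignment. If vesicles explain the signal at every dose, none will be declared successful.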